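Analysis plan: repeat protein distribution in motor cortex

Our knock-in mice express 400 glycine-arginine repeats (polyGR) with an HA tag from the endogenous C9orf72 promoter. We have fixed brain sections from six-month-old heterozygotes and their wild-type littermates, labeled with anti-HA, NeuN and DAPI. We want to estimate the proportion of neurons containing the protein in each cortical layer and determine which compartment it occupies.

We will score the HA images directly. Sections can look blank despite expression when a knock-in encodes long proline-arginine repeats (polyPR), in which case transcript measurement and a denatured-lysate immunoassay must come first. This allele encodes polyGR, which stains clearly in such mice.

Working blind to genotype, we will measure nuclear and cytoplasmic HA intensity in NeuN-positive cells imaged with identical settings. Wild-type sections will define the positivity threshold. For each layer, we will report positive neurons divided by all neurons, treating each mouse as one replicate.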